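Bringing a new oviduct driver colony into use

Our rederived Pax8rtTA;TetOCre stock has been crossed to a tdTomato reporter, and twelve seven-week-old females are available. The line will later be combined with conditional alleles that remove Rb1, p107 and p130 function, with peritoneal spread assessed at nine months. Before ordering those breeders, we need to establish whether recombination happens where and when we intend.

1. Put thymus on the dissection sheet alongside oviduct and ovary, with uterus and kidney as secondary checks. A list based only on Pax8 expression omits places where the mutation is dangerous. This driver recombines in thymic epithelium without induction, and RB family loss there can cause fatal overgrowth within roughly two months.
2. Give six females 2 mg/mL doxycycline in drinking water for two weeks, and never expose the other six. Take every tissue from both groups, since only untreated thymus distinguishes thymic leak from induced activity.
3. Stain thymus sections for keratin, and divide tdTomato-positive epithelial cells by all epithelial cells. Thymocytes would dilute a whole-organ reading.
4. Assess organs individually, because a negative untreated oviduct cannot vouch for the thymus. Published evidence is limited, so rely on our own counts.
5. If thymic cells are labeled, pilot the full genotype with and without doxycycline, as reporters cannot reveal overgrowth. Watch breathing, and compare thymus weight and histology with Cre-negative littermates through nine months.
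6. If thymi enlarge, shorten the experiment or validate an Ovgp1-based driver. Reducing doxycycline cannot stop a leak that needs none.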